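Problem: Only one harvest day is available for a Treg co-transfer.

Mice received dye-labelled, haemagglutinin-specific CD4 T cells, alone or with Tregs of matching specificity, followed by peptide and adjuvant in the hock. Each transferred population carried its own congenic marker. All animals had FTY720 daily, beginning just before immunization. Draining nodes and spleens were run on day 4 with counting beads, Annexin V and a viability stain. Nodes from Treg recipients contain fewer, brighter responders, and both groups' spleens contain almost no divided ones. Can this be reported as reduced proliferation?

Both groups were on FTY720 before the response began. This drug blocks lymphocyte exit from lymph nodes, so the usual comparison of draining nodes is appropriate.

A single harvest becomes misleading when cells are free to leave. Divided responders then emigrate from control nodes, while antigen-specific Tregs appear to keep them in place. The Treg group can show higher counts and more dye dilution even though division is being restrained. Such experiments need absolute counts and dye profiles from node, spleen and antigen-bearing tissue over consecutive days. Here, exit was closed in both groups, so unequal departure cannot readily account for the difference.

Proceed with the standard analysis.

1. Gate on single cells carrying the responder marker. Exclude host cells and transferred Tregs, since unlabelled cells can pass for highly divided responders.
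2. Record the near absence of divided responders in each spleen as confirmation that the drug worked.
3. Calculate live responders per node. Divide responder events by bead events, multiply by the number of beads added, and divide by the fraction of the node in the tube.
4. Fit the dye peaks of live responders, calling the undivided peak generation 0. Check that the generations remain resolved, because the dye runs out by about nine divisions and can then understate suppression.
5. Calculate each animal's expansion index, ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ is the count in generation i. Leave the index out if undivided or divided cells are too few to fit.
6. Compare Annexin V and viability staining among responders before applying the live gate, to see whether death explains the lower count.
7. Compare the groups, treating each mouse as one replicate.

If death is similar, report the lower counts and reduced dilution as suppressed proliferation on day 4 under FTY720. That conclusion needs no additional harvests.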